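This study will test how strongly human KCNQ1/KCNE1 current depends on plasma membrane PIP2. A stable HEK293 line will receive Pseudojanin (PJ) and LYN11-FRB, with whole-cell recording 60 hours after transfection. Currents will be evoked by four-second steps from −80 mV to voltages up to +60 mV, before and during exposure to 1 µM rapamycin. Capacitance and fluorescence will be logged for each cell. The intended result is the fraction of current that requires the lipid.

The channels will have spent much of those 60 hours alongside an active phosphatase. Even unrecruited, PJ with its anchor can almost eliminate this current, a loss invisible to within-cell normalisation. Because findings vary among laboratories, we will first test for it in our line.

**Sampling.** Groups will comprise channel only, PJ alone, and anchor with full, dead or each single-activity PJ. We will record 10–25 cells per group, selected by fluorescence regardless of current size, two minutes after break-in without rapamycin.

**Primary outcome.** End-of-pulse and peak tail currents will be divided by capacitance. Basal inhibition at each voltage will equal 1 − (mean test density / mean dead-control density).

**Supporting comparisons.** Channel-only cells will validate the dead control, PJ alone will indicate the anchor's contribution, and the variants will separate PIP2 from PI4P effects. Surface and total protein measurements will test for missing channels.

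**Decision rule.** If baselines agree, rapamycin ratios will be compared with time-matched dead controls. Otherwise, we will report the deficit and interpret ratios as applying only to residual current.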